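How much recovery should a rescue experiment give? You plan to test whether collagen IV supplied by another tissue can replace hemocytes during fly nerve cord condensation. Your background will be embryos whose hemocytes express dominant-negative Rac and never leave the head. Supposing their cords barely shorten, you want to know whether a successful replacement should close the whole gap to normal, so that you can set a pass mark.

Do not count on closing the whole gap. Trapping hemocytes can impair condensation beyond what their absence causes, and qualitative observations show that it can also herniate the gut and deform the cord. A new collagen source leaves the trapped cells in place, so even a good substitute could appear to fail. Collagen assembly itself causes part of the extra defect, possibly through a steeper head-to-tail gradient.

Establish the baseline before setting a threshold. Cross srp^AS into your marker line and confirm that neither head nor cord contains hemocytes. Compare about ten embryos each of the normal, trapped and cell-free types at matched ages, recording cell location, shortening and damage. Expect the cell-free cords to shorten somewhat, without the herniation.

Calculate recovery as (shortening with the new source − cell-free shortening) / (normal shortening − cell-free shortening), with the new source tested in cell-free embryos. Recovery may still be incomplete, because removal takes away other hemocyte functions too. If trapping proves worse than removal, move the rescue into the cell-free background and set the pass mark against that smaller gap.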